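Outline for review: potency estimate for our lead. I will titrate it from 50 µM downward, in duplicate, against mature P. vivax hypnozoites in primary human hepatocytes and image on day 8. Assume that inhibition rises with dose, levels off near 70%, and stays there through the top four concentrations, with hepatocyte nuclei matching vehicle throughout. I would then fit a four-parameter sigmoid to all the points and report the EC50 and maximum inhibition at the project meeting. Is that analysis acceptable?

Day-8 hypnozoite counts often turn upward again at doses that reduce host nuclei, and this can make a good compound look weaker. When that happens, points showing both toxicity and rebound are left out of the fit, and activity is judged at doses that spare the cells.

The curve you describe has neither feature. Nuclei match vehicle all the way to the top concentration, and inhibition holds its plateau. Every point is usable, so your routine analysis is the right one.

Fit the sigmoid to the full series. Let the upper plateau be estimated from the data, since fixing it at 100% would distort the EC50 of a curve that levels off near 70%. Report the EC50 as the concentration giving half of that fitted maximum, and give the maximum beside it. You can also state that 20% nuclei loss was not reached at 50 µM.

An incomplete plateau is no reason to trim the high doses or order another dilution series. Go ahead with the fit and present it as planned.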